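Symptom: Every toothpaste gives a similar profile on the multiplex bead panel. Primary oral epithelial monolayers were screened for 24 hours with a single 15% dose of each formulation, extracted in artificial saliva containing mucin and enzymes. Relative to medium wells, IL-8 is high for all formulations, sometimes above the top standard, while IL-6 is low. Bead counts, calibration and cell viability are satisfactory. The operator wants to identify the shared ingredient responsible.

Likely cause: Every sample also shares the saliva. Complete saliva can itself raise IL-8 and lower IL-6 in healthy epithelial monolayers, whichever instrument reads them. Switching to salts alone may still raise IL-8 by an order of magnitude, and gingival fibroblasts can answer complete saliva with increases in both cytokines.

Action: Test the vehicle before investigating ingredients.

1. Expose cells to 0, 1, 2.5, 5, 10 and 20% blank saliva. Read supernatants neat, 1:5 and 1:25.
2. Compute blank divided by medium for every analyte. Use the highest percentage meeting limits preset from control scatter.
3. If all fail, extract in medium or try full-thickness tissue. Test tissue with 20–100% saliva apically, including buffer and air-exposed controls. Expect little IL-8 change, but watch for reduced IL-6.
4. Rescreen at one saliva percentage, dividing each formulation by its matched blank. Record concentrations and vehicle ratios too.

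Verification: These patterns have limited support, and tissue sensitivity to products is unestablished. Confirm a clear response to a known inflammatory stimulus and repeat with additional donors.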